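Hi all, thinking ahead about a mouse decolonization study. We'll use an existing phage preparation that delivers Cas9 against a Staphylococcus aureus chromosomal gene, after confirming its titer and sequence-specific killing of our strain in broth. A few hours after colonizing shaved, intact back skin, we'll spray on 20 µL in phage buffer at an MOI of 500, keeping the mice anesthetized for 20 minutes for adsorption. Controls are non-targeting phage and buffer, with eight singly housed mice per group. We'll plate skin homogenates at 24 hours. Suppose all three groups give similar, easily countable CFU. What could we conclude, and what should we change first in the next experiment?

Your broth test will show that the phage kills bacteria that are wet, fed and growing. Those conditions help at every step: particles diffuse to cells, inject their DNA, and rely on the host to make Cas9 and its guide before anything is cut. On intact mouse skin, a 20 µL spray is likely to dry within minutes, and the bacteria will already have spent hours on a dry, nutrient-poor surface. Anesthesia keeps the mouse still for adsorption, but it does not keep the site wet or the bacteria active. Even a cell that receives the DNA may express too little Cas9 to die.

An MOI of 500 does little to solve that, because extra particles cannot diffuse without liquid or supply the host's metabolism. A weak stock or faulty guide is unlikely once you have confirmed titer and specific killing. Single housing removes transfer between mice, and easily countable colonies rule out failed recovery or a detection floor. Resistant mutants should be too rare to erase a large kill without substantial regrowth, although regrowth of cells the phage missed remains possible with only a 24-hour sample.

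Similar counts would therefore show that this formulation gave no detectable net reduction at 24 hours, within the precision of eight mice per group. They would not show that Cas9 targeting is ineffective in animals, since all three groups would look alike if the cargo were never delivered or expressed. Drying is the explanation I would rank first, though those counts alone could not prove it.

The first thing to change is the vehicle. Apply the same dose in a phage-compatible hydrogel that keeps the site moist for hours, and give both control groups the same gel, since moisture can itself alter bacterial numbers. If the targeting group then falls below both controls, continue with that formulation. If it does not, turn next to whether the cargo reaches the bacteria on skin. As the study has not started, I would use the gel from the outset.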